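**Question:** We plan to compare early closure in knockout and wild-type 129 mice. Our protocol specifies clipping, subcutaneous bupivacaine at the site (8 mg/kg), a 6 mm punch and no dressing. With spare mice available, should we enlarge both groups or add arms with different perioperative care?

**Best answer:** Your controls get a substantial intervention of their own. When that acts in the same direction as the thing you're testing, it eats up the contrast. Potassium chloride protects cells from amoebae, for instance, but at high doses so does the sodium chloride control, hiding potassium's advantage.

Your wild types could likewise lose their lead, making the gene look dispensable. Larger groups would only sharpen the wrong answer.

Add the arms. Local bupivacaine can hold back closure for days and remove a genotype difference, even with the closing day unchanged. Results across labs are mixed, so check by randomising both genotypes to drug or saline, all with vet-approved alternative analgesia. Test whether the genotype gap over days 0–5 shrinks under the drug, counting each mouse once.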